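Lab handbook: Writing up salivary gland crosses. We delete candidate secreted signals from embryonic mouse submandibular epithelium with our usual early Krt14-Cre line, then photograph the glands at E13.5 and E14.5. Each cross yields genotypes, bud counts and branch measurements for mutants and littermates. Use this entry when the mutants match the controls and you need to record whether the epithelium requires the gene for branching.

Normal glands arise either when the gene is unnecessary or when undeleted cells keep supplying the signal.

1. Quantify the floxed exon in epithelium sorted during branching, because early Cre activity does not guarantee loss.
2. Repeat with an independent epithelial driver and Cre-only controls, because even a later driver can expose missed defects.
3. Record "no defect detected in this genotype at these stages; epithelial requirement not excluded," because "dispensable" requires timely, near-complete loss, ideally with both drivers agreeing.

Other groups' findings vary, so check each new allele.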